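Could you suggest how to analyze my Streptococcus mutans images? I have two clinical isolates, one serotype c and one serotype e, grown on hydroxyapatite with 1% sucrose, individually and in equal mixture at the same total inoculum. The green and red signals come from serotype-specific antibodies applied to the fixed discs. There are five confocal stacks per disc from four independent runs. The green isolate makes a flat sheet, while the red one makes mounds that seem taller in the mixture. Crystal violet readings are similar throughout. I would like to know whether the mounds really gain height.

You can answer that with the stacks you have. A red isolate that forms mounds would give me pause if it had grown while carrying an mCherry construct, since such constructs can change aggregation in particular isolates. You would then need both reporter versions of each isolate before picking a pair. Your antibodies went on after fixation, when the mounds already existed, so go ahead with the ordinary comparison.

Start with routine staining checks, using the individual cultures to look for cross-reaction and side views to judge antibody penetration. Locate the disc surface in every stack and apply a consistent thresholding rule. Measure the top and base of each red mound, which will distinguish a thicker mound from one resting on the green sheet. Record volume per area and overlap wherever staining is complete.

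Next, calculate mean mound height for each condition in each run, and report the four mixed-minus-alone differences with their mean and confidence interval. Similar crystal violet readings would not contradict a height increase, because that assay does not measure shape.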